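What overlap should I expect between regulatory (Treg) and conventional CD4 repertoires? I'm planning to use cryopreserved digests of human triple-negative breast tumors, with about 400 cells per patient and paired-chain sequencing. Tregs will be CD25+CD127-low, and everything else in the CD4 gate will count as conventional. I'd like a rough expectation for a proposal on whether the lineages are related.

Best answer: Look at how your second group gets its name. You are assuming that a rule established elsewhere leaves only one kind of cell behind. When a rule enters new territory, other populations can satisfy it and lend their properties to the intended one. Mouse researchers see this when resident staphylococci match an inoculated strain on standard typing and get scored as successful colonisation.

Your possible residents are CD25+CD127+ cells. In blood they are mostly conventional, but any that are Treg-like in your samples would bring Treg clones into the comparison. Expect an estimate that may be too high, possibly showing sharing where CD25-negative cells have none.

In breast tumors, these cells can resemble activated Tregs despite retaining CD127, and they are involved in much of the clone sharing. They may be converting, but that is unproven, and too few tumors have been examined to offer you a dependable number.

With 400 cells, use index sorting to link surface staining, transcriptome and receptor. Analyse CD25-negative, CD25+CD127-low and CD25+CD127+ groups separately, checking FOXP3, CCR8, LAYN and CTLA4 in each. Propose three pairwise overlaps per patient, with the pooled figure only as a sensitivity analysis.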